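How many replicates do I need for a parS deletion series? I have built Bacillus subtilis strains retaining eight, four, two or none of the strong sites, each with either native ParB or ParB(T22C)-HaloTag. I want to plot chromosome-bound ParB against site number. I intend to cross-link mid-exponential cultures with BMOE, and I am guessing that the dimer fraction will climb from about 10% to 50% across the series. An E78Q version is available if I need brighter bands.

Change the assay before choosing a replicate number, because that climb is unlikely to appear. Even with every site present, expect barely detectable T22C dimer. ParB still gathers at parS, but much of it apparently has an open gate, presumably because hydrolysis outpaces closure.

E78Q would brighten the bands without giving you a loading curve. It closes largely without parS, and it also lowers and broadens occupancy around the sites.

Use your native ParB strains for ChIP-qPCR with anti-ParB serum. Assay every parS position, its flanks and a distant locus. With near-perfect amplification, percent input is 100 × f × 2^(Ct input − Ct IP), where f is the amount of input chromatin divided by the amount used for immunoprecipitation. Subtract the zero-site baseline.

For your plot, sum background-subtracted ChIP-seq signal over whole enriched regions, ideally scaled to a spike-in. Peak height alone mixes amount with spreading. Label the axis as relative occupancy, and check it against the fraction of fluorescent ParB in foci. Do not assume that intermediate strains will fall on a straight line.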